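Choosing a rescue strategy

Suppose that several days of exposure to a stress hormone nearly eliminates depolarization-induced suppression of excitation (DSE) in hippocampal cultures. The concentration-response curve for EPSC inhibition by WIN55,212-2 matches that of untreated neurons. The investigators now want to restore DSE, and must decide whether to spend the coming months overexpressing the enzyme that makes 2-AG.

That investment assumes the receptor works, which has yet to be shown. WIN can retain both its potency and its maximum despite badly weakened CB1 signaling, probably because efficacious agonists need few receptors.

Before building anything, compare treated and control sister cultures using 2-AG (about 0.1–10 µM, extended until both curves plateau) and the partial agonist THC (about 0.01–1 µM). Stimulate at 0.1 Hz, since faster rates weaken partial agonist inhibition. Calculate 100 × (1 − drug amplitude/baseline amplitude), fit logistic curves, and compare EC50 and maximum.

Normal responses to all three agonists justify targeting supply. Weaker 2-AG and THC responses redirect the rescue toward CB1 function, although they do not prove receptor loss. In that event, retest submaximal 2-AG with 1 µM JZL184, which should prolong DSE. A remaining deficit argues against faster breakdown. Assess specificity at adenosine A1 receptors with 30 nM capadenoson and 10 nM cyclopentyladenosine.

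Evidence for this pattern is limited and laboratories disagree, so let the comparison in your own cultures decide.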